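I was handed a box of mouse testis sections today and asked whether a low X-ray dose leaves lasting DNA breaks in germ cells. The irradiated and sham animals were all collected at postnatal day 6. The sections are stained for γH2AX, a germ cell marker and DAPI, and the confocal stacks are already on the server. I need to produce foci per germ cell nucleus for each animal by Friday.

Can I use the entire nuclear outline? With spermatids I would hesitate, because anti-γH2AX may bind the neighboring acrosome. That idea is unproven and labs report different things, so I would check with an acrosome marker and mask only where the signals overlapped.

But these are day 6 testes. The germ cells are spermatogonia or their precursors, and none has an acrosome, so an extra stain or mask would achieve nothing. I will count foci throughout each DAPI outline, blind to treatment and with one threshold, and compare per-animal means.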